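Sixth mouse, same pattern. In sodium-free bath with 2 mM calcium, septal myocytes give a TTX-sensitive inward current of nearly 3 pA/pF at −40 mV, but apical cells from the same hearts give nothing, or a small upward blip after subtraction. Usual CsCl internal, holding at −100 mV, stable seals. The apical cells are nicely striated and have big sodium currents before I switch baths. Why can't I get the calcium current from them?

Your cesium internal is probably hiding it. Cesium slightly permeates sodium channels, so in a sodium-free bath its efflux can cancel or exceed the calcium influx. TTX blocks both, and subtraction gives you their sum. A blip that grows with depolarization and inactivates quickly fits this explanation. I'd make two checks before claiming a regional difference.

First, replace cesium with impermeant NMDG: 150 mM NMDG, 4 mM MgATP and 5 mM EGTA, pH 7.3 with HCl. Keep cesium, potassium and sodium out of both internal and bath. Even 5 mM disodium ATP supplies 10 mM sodium, and any GTP should be the Tris salt. If the blip persists, allow longer dialysis and check for drift.

Second, make sure the septal current is carried by calcium, because traces of your first bath could produce a few pA/pF. Check that nothing was titrated with NaOH, and wash until the current plateaus. Then raise calcium from 2 to 5 mM. A calcium current should grow, whereas residual sodium current should stay level or shrink. Compare peaks from −70 to 0 mV, since extra calcium shifts gating positive.

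On the next mouse, alternate regions using the NMDG internal, matched wash times and a −120 mV prepulse to exclude a difference in availability. I'd expect an inward current in the apex, though it may be smaller than in the septum. If the apex stays silent, report it as undetectable under those conditions. Measure each cell's sodium current last, in 5 to 10 mM sodium for good clamp, to show whether channel density explains any remaining difference.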